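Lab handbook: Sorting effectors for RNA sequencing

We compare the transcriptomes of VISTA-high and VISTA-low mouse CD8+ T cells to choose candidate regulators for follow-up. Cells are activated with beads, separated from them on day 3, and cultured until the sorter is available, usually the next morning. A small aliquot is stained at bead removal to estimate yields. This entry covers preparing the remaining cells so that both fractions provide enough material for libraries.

1. After bead removal, resuspend at 3 × 10⁶ live cells/mL or more in 96-well plates. At ordinary expansion densities, surface VISTA can vanish overnight, placing formerly positive cells in the low gate and distorting the gene list.
2. Maintain that concentration until staining, then sort promptly, because loss can start within hours of dilution.
3. Compare VISTA and viability with the day 3 aliquot before making libraries, since the density limit is only a starting estimate. Dense activated cells should stay positive, so investigate handling before attributing any drop to activation.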